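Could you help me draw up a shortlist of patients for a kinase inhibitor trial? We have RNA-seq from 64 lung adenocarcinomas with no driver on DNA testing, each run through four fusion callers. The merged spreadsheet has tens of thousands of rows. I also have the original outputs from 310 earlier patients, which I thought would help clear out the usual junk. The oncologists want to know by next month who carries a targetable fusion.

Your shortlist depends on how you count those earlier patients. If any caller's report counts, one noisy program can make a real kinase fusion look like a common artifact, and an eligible patient disappears.

1. Harmonize gene names in both cohorts and match unordered pairs, keeping each caller's orientation, breakpoints and reads.
2. Require agreement first. Try two of four callers and tune on confirmed positives. Unanimity loses real fusions.
3. For each pair, count earlier patients with that agreement within one sample, and divide by 310. Calculate each caller's frequency too.
4. Remove pairs above 10% consensus frequency, provided that comfortably exceeds your commonest driver fusion's prevalence. Where only one caller reports a pair frequently, discount its vote and review the others.
5. Drop likely read-throughs (same strand, under 200 kb apart), and require four reads from at least one caller.
6. Exempt known pathogenic pairs with two votes, and review their single-caller detections separately.

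This counting scheme has had little direct testing. Before naming patients, run confirmed cases through it, each left out of the table, with exemptions on and off. Then check that shortlisted fusions retain the kinase domain.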